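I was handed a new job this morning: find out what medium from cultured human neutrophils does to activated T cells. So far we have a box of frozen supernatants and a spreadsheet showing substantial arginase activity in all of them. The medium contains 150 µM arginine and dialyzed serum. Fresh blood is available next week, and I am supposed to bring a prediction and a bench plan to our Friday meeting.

My first impulse is to write "suppression," but I need to know how long each batch was conditioned. Neutrophils put out a small stimulatory factor within minutes. Their arginase takes days to drain the medium, and the spreadsheet only tells me what it can do under optimized conditions. I cannot rely on it finishing the job in the T cell plate.

For tubes harvested by 24 hours, then, I predict extra proliferation, perhaps severalfold, with no inhibitor needed. Around 48 hours I expect suppression, and by 72 hours little or no division. Density qualifies that, since very sparse cultures may never become suppressive within three days.

Here is how I will find our own turning point.

1. I will seed 0.25, 1.25, 2.5 and 5 million neutrophils/ml and collect at 30 minutes and 24, 48 and 72 hours. If cells are scarce, I will drop a density before a time point.
2. Every condition gets a twin containing 1 mM nor-NOHA from the outset. I also need inhibitor-only and arginine-free controls.
3. I will measure arginine at harvest and after T cell culture, remembering that dividing T cells consume it too. I have no exact cutoff for suppression.
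4. I will activate T cells for 48 hours, pulse with labeled thymidine for 16, and divide counts by the same donor's activated medium control. Any increase needs confirmation by dye dilution.
5. The inhibited twin will show the stimulation available, and the gap between twins will show the arginase effect. I will check suppression by adding 500 to 1,000 µM arginine, expecting rescue above control.

On Friday I should say that the timings are thinly supported and the factor is unidentified. Isolation might prompt its release, or it might replace a nutrient missing from dialyzed serum, so I will compare complete serum. I will make no claims about direct coculture, deliberately activated neutrophils or tumors.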